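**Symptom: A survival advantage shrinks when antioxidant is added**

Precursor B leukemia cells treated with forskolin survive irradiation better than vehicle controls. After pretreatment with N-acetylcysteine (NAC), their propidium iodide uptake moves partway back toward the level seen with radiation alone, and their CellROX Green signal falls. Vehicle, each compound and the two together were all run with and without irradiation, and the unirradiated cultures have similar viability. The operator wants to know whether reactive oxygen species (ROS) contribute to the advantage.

**Action:** Quantify the lost protection and read it in the ordinary way, as support for a contribution from ROS. The experiment does not need redesigning.

NAC gives a false answer in these cells when it is paired with 8-CPT-cAMP or 8-pCPT-2′-O-Me-cAMP. Those mixtures cause apoptosis even in unirradiated cultures, and they call for a different scavenger, such as ascorbate. Here the agonist is forskolin, which does not become lethal with NAC. The healthy unirradiated combination agrees with that.

**Steps:**

1. Apply consistent gates to all samples, and record viability as the fraction of cells that exclude propidium iodide.
2. For each of the four treatments, compute radiation-specific killing as 1 − (irradiated viability / matched unirradiated viability). This accounts for routine background death.
3. Subtract killing with forskolin from killing with vehicle. The difference is the protection with ROS left intact.
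4. Subtract killing with forskolin plus NAC from killing with NAC alone. This is the protection that remains under scavenging, allowing for any effect NAC has on radiation damage itself.
5. Compare the two protection values across independent repeats, and report their difference with its uncertainty.
6. Present the CellROX readings alongside them, since the argument rests on ROS and protection falling together.
7. As with any conclusion drawn from one inhibitor, confirm it with a second compatible scavenger. Ascorbate at 100 μM, given an hour before the agonist, is a reasonable starting point, provided that it lowers the ROS in these cultures.

**What to report:** State that protection by forskolin appears to depend partly on ROS. A partial reversal does not show that ROS explain the whole effect. Keep the claim specific to forskolin, because it induces more ROS than 8-CPT-cAMP does, and the conclusion may not hold for other ways of stimulating cAMP signaling.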